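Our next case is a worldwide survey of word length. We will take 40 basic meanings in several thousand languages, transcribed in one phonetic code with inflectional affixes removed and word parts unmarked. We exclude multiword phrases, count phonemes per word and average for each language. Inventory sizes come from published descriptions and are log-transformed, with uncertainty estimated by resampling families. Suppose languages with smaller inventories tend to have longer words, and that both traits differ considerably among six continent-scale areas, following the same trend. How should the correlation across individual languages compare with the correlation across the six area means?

We should expect a negative correlation at both levels, and a considerably stronger one across the six area means. Individual languages scatter around the trend for many reasons of their own, such as syllable structure, tone and accidents of history. Averaging hundreds of languages cancels much of this scatter while preserving the differences between areas.

We might wonder whether unmarked compounds and derivational affixes could upset this by lengthening words in some languages. To do so, they would have to shift whole areas far enough to pull them off the trend, and we have supposed that the areas follow it. Variation within areas mostly adds scatter, which weakens the correlation across languages and widens the expected gap. Moreover, if languages with few phonemes rely more on compounds, their words really are longer, which is what we set out to measure.

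Our expectation therefore holds. The area means should show the tighter negative correlation, although six points estimate it imprecisely and it will overstate how well inventory size predicts word length in any one language.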